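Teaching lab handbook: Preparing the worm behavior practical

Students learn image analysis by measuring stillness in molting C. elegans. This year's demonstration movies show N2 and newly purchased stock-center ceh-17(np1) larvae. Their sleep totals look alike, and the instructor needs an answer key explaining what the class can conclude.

Outcross the mutant before finalizing the key. It carries fln-2(ot611), and this or another background variant masks reduced lethargus quiescence.

1. Genotype fln-2 in all strains, including mating males, to avoid reintroducing ot611.
2. Backcross to verified N2, retaining np1 and losing ot611, to uncover the deficit.
3. Film N2 and both mutant lines together, so students can see the background effect.
4. Have students plot sleep bout duration against preceding motion duration for each worm. The normal upward trend is impaired in both mutant lines, even where totals look normal.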